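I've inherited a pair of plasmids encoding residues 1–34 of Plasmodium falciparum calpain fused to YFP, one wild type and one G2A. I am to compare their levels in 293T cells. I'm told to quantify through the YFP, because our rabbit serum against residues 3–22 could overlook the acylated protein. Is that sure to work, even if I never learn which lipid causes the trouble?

Yes, for total protein it works. On short calpain fusions in these cells, a serum against that unmodified peptide sees the unacylated form and misses the intact, acylated one. Whether myristate itself or neighboring palmitate blocks it is unsettled, but YFP is far from both. An empty serum lane therefore won't tell me that anything is absent or cleaved.

I'll probe both lysates with anti-GFP, strip, and reprobe with the serum. I expect a lower serum-to-GFP ratio for wild type, which means undercounting, and I'll report both expression levels from anti-GFP.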